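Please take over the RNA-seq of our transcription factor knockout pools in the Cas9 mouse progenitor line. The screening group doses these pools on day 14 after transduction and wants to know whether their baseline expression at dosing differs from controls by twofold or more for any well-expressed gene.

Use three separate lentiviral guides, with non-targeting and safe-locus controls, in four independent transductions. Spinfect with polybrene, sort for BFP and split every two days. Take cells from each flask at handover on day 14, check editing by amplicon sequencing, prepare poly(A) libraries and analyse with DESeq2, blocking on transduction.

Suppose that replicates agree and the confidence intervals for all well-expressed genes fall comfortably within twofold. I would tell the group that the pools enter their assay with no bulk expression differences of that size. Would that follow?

Sequencing here reports each gene's share of the polyadenylated RNA from whatever cells occupy the flask on day 14. I can think of several ways that could look unchanged even if the transcription factor matters. Knockout cells might have been outgrown, in-frame edits might preserve function, or surviving cells might have compensated. BFP marks transduction, so even a pool with no functional knockouts could sort well and give a flat result.

Do those possibilities undermine your statement? They would undermine a claim that losing the factor has no effect, but you are describing the pools as they enter the assay. You sample the same flasks at handover, so any selection or compensation is part of what the screening group receives. Amplicon sequencing will separately show how much editing remains. Likewise, a large change in a rare subpopulation could be diluted away, but your statement is explicitly about bulk expression.

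Could the measurement conceal a real bulk difference? DESeq2 normalization would remove a uniform change in RNA per cell. However, a twofold global shift that leaves every well-expressed gene near its usual proportion seems unlikely, and relative abundance is the ordinary meaning of expression in this comparison. Effects of polybrene, sorting and lentivirus are shared with the controls, which are the relevant comparison, while the safe-locus guides account for cutting. An edited transcript could also persist without making protein, but you make no claim about protein.

That leaves the possibility that the experiment is simply too noisy to show anything. In that case the intervals would be wide, whereas yours sit comfortably inside the twofold bounds across four independent transductions. That is positive evidence that any differences are smaller than the threshold the group cares about.

Yes, I think the conclusion would follow, and I would go ahead and report it for well-expressed genes as planned. I am confident that the risk of misleading the group is low, because the material, timing and measurement all match their question.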